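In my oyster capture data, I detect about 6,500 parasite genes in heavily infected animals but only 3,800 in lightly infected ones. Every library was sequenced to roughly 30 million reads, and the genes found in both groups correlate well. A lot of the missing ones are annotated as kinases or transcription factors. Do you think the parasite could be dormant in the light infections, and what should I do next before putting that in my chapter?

My best bet is a detection limit. Light infections yield fewer parasite reads from the same 30 million, and kinases and transcription factors tend to drop out first because they're weakly expressed.

- Count reads assigned to parasite coding genes per library and check duplication, since capture can resequence the same few molecules.
- Repeatedly downsample heavy infections to the light infections' parasite counts. If you get about 3,800 genes and lose the same categories, sampling explains it.
- If a gap remains, compare well-detected genes in DESeq2 or edgeR, normalizing on parasite counts alone. Dormancy would predict reduced translation and cell cycle expression, ideally backed by histology.

Sequence deeper only if duplication is low. Otherwise, remake libraries with more input. If you captured from total RNA, rRNA can crowd out a scarce eukaryote's coding reads. This varies between labs, so check your rRNA share, including multimappers, and consider remaking with poly(A) selection if it dominates. For the chapter, show saturation curves and call these genes "not detected".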